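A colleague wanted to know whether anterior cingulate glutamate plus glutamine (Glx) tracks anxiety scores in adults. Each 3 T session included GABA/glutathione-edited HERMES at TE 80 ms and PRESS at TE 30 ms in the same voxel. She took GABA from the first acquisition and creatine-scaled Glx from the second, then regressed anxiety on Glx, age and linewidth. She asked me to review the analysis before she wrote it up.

Most people would run this regression, and here it is appropriate. Trouble arises when Glx comes from HERMES. In adults, its sum spectrum usually gives a higher between-subject coefficient of variation than its GABA difference spectrum and can track linewidth. Neither reliably ranks people as short-TE PRESS does, even after rescaling. Findings differ between labs, so anyone using those estimates should check them against PRESS. Her Glx, however, already comes from PRESS at TE 30 ms. She should finish routine fit inspection and report the analysis as planned.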